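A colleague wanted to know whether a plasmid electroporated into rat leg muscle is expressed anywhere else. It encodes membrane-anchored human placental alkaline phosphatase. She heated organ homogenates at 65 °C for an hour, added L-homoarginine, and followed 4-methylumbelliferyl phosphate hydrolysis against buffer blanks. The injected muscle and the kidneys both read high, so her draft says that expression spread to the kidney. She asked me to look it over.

The renal claim needs controls that this experiment lacks. Mouse kidney can keep substantial phosphatase activity of its own through both heating and L-homoarginine. That evidence is limited and may not carry over to rats, so she has to establish the rat background herself. A buffer blank contains no tissue and cannot reveal it.

I advised her to process the same organs from several vehicle-treated rats alongside the plasmid samples. She should convert slopes to enzyme amounts with placental phosphatase standards, divide by protein, and report the treated mean minus the vehicle mean for each organ, with a confidence interval. She should also stain fixed kidney from both groups, whole and sectioned, using known expressing muscle as the positive control.

Renal expression requires an excess over vehicle together with staining or reporter mRNA. Equally high readings without staining indicate background, and she should then exclude kidney and explain why. Until those controls exist, her draft should call the kidney unresolved. The muscle signal stands if vehicle muscle reads low.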